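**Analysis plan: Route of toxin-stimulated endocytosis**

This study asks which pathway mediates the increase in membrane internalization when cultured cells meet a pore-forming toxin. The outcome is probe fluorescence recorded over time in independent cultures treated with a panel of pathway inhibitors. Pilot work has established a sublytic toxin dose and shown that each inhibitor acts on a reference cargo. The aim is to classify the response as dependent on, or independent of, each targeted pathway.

Permeabilization under each toxin-inhibitor combination will be assessed before any uptake result is interpreted. Agents tolerated singly may cause injury jointly, obscuring inhibition and favoring a false finding of independence. Because this interaction is sparsely documented, we will test for it with every inhibitor.

Vehicle, inhibitor, toxin and combination groups will run concurrently across toxin doses extending well below the pilot dose. Permeabilization is defined as propidium iodide-positive cells over total cells during the recording. Eligible doses must show measurable stimulation, permeabilization below about 5%, and no inhibitor-associated increase in damage. Sensitization will prompt dose reduction and comparison at matched cytotoxicity. Inhibitors with no eligible dose will be replaced.

The endpoint is the area under R(t), where R(t) is F(t)/F(0) with toxin divided by F(t)/F(0) without it, and F is fluorescence. Inhibitor alone serves as the combination's reference, and comparisons will be made within experiments.

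Loss of inhibition confined to damaging doses will be reported as uninterpretable. Independence will be claimed only for the measured cargo, and only when several unrelated, validated perturbations fail across eligible doses.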